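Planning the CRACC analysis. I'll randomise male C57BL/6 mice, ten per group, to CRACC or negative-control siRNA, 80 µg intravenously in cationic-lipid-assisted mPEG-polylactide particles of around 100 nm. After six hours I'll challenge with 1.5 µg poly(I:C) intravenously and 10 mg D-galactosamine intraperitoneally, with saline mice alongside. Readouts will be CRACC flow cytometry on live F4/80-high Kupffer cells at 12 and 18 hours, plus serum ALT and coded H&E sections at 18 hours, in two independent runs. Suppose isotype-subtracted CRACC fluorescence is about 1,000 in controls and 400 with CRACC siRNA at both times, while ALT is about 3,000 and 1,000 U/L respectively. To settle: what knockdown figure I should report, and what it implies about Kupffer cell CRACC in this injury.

The figure comes from comparing two challenged groups that received the same particles. With isotype background already removed, a fall from 1,000 to 400 is a 60% reduction in surface CRACC. Its presence at both 12 and 18 hours argues against a brief delay in expression. ALT falls by about two-thirds.

One concern is that the particles might miss many Kupffer cells or act elsewhere. Poor delivery is unlikely to undermine the result, because Kupffer cells line the sinusoids and readily capture particles of this size, even with a PEG coating, and CRACC is being measured directly on them. Any cells that were missed are already included in a population mean. Uptake by hepatocytes or endothelium matters little for target-specific silencing, since CRACC is mainly a leukocyte protein. NK cells do express it and contribute to this injury, but they take up particles poorly and are hard to transfect, so they are unlikely to account for most of the protection. Some contribution from other phagocytes remains possible, and staining NK cells and monocytes in the same preparations would help define it.

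Another possibility is that CRACC is lower simply because the liver is less inflamed. That would require the siRNA to protect by some unrelated route while achieving little silencing in the cells best placed to receive it. The control siRNA accounts for the carrier and general RNA effects, leaving a sequence-specific side effect as the less likely explanation.

The result to report is about 60% knockdown of Kupffer cell surface CRACC relative to control siRNA at 12 and 18 hours after challenge, with about 67% lower ALT at 18 hours. Provided the histology agrees, this supports a contribution of Kupffer cell CRACC to poly(I:C)/D-galactosamine injury, without establishing that Kupffer cells are its only site of action.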